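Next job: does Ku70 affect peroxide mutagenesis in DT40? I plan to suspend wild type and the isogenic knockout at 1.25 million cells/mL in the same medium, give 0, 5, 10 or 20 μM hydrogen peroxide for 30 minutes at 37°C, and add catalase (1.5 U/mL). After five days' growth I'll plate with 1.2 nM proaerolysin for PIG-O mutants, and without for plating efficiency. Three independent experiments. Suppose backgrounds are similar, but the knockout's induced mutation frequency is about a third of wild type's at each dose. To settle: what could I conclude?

My first question is whether the two lines really receive the same insult. Cells consume peroxide, so at these low concentrations the effective dose depends on cell number and scavenging capacity. But I am matching density, medium, time and quench in isogenic lines. With a roughly linear response, the knockout would need to suffer only a third as much damage at every dose. A modest clonal difference in size or catalase is conceivable, but I see no reason for Ku70 loss to give that much protection.

Next I wonder whether I could be missing mutants because the knockout survives or grows less well. Plating efficiency corrects for its ability to form colonies, and general killing removes mutants and non-mutants alike. Slower growth could delay the loss of GPI-anchored proteins, but five days allows roughly ten or more DT40 doublings, so a modest lag should hardly matter. Preferential death of cells carrying breaks that Ku would otherwise have joined inaccurately is plausible, but that would be part of how Ku70 affects mutation yield.

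So I would conclude that Ku70 promotes peroxide-induced PIG-O mutagenesis in DT40, with about two thirds of the induced mutant frequency among survivors depending on it over 5 to 20 μM. The likeliest explanation is error-prone non-homologous end joining of oxidative breaks. These data would not tell me whether, without Ku70, those breaks are repaired accurately by homologous recombination or kill the cell, but the Ku70 dependence stands either way.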